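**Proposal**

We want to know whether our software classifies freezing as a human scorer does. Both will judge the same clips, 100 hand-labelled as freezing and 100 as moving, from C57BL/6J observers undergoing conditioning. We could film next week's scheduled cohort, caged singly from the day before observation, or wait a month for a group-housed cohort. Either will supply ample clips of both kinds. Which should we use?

**Review**

The cohorts have different pasts, and an organism's past can shape its test response. Cereal leaves reveal winter hardiness better after weeks of frost, possibly through changes in their membranes. Here, isolation from 24 hours before observation weakens fear acquisition, so next week's mice may well freeze less.

That would mislead you if the amount of freezing were your result. Your result is agreement between two judges of identical footage, with the number of clips in each category fixed. Weaker learning changes neither that balance nor what counts as immobility. Film the scheduled cohort, leave its housing as planned, and report agreement for each category.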